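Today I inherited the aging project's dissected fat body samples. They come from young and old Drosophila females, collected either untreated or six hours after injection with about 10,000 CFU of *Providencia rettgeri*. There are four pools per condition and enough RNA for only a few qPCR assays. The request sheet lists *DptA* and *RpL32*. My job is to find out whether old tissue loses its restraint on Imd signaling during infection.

What would equal *DptA* at both ages tell me? Very little. With this inoculum at six hours, flies can lack an Imd inhibitor altogether and still make normal amounts of Diptericin RNA. Perhaps the gene cannot go any higher, though that has not been established. *Attacin D* can go higher, so it gets first claim on my material.

I am borrowing that choice from work on a couple of regulators, and other labs' findings are inconsistent. I need to check it in dissected tissue before spending these samples.

1. I will infect fresh *pirk* mutants and matched controls and dissect them the same way. If *AttD* fails to separate them, I will try other transcripts or a milder challenge.
2. I will include *Relish* and *spätzle* mutants, looking for induction that is lost in the first and retained in the second. Whether Toll contributes to a transcript depends on the stimulus, so this answer will apply only to our challenge.
3. I will then measure *AttD* and *RpL32* in all the aging samples, checking that the reference holds steady with age.
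4. I will take target Ct minus reference Ct, subtract the mean of that quantity in young infected tissue, and calculate 2^(−ΔΔCt). Statistics will use ΔCt values, with untreated pools showing whether old tissue simply starts higher.
5. Spare cDNA will go to *Defensin*. Both pathways feed it in this infection, which can hide the failure of a repressor specific to Relish-only transcription. A rise in both genes would fit a broad loss of restraint, while *AttD* alone would hint at a selective one.

*DptA* is now an optional induction control. I will also request bacterial counts, since old flies could signal more strongly just because they carry more bacteria.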